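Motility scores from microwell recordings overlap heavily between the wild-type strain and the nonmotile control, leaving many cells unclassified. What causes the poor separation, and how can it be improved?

The likeliest cause is a score that picks up Brownian motion and image noise as well as swimming. Nonmotile cells jiggle, and in a small well that can resemble confined swimming. Watch about 20 clips per strain from the overlap first. If you can distinguish them by eye, fix the scoring. If not, look at the cells and wells.

1. The score or acquisition may be unsuitable. Record at 30 fps or more for 20 to 30 seconds, with short exposures. Measure displacement over 0.2 to 0.5 seconds, or the fraction of the well explored, rather than single-frame differences.
2. Many wild-type cells may really be inactive. Check them on a slide. For E. coli, use mid-exponential cultures grown in tryptone at 30 °C, handle gently to avoid shearing flagella, and record promptly before oxygen runs low.
3. Swimmers may be stuck or too confined. If they swim on the slide but not in wells, passivate with about 0.1% BSA, then try wells several cell lengths wide. In cell-sized wells, swimmers may also have long slow spells that resemble the control, so record for several minutes and score 5-second windows to see whether low scorers become active.
4. Drift, flow or flicker may inflate control scores. Signal in empty wells, or cells moving together, gives this away. Register frames, normalise brightness and stop the flow.

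Then set the threshold at the control's 99th percentile and test it on another day's cultures. Some overlap is real, since wild-type populations include nonswimmers. If it persists, compare whole distributions instead of classifying every cell.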